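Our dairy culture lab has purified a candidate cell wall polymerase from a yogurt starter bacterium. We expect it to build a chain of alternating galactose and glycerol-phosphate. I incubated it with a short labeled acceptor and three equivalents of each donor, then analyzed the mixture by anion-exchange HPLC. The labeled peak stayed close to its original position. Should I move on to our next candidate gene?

Three donor equivalents permit only about three repeats per acceptor, a length your column may hide. Galactose advances elution and glycerol-phosphate delays it, so even five added repeats can leave retention nearly unchanged despite the extra charge.

Keep this candidate and examine the mixture by 25% polyacrylamide gel electrophoresis, using fluorescence followed by Alcian blue and silver staining. Compare it with unreacted acceptor, single-donor and no-acceptor lanes. A distinct, acceptor-dependent ladder or smear indicates extension. Evidence for this cancellation covers one polymer family, so check both separations with known short products. Save HPLC for single additions or longer chains.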